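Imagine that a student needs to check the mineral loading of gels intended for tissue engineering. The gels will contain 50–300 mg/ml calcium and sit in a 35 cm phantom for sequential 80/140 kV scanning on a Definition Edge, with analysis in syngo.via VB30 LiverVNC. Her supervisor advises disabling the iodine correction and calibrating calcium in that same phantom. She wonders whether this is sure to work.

Question 1. What happens if she keeps the default?

Calcium stays in the virtual non-calcium image, and loading reads about a fifth low.

Question 2. Will the advice work?

Yes. It is established for calcium phantoms on this scanner and software, at her size and concentrations.

Question 3. What exactly should she do?

She should scan standards in that phantom with her protocol and fit low-energy against high-energy HU. Other slopes won't transfer, as size increases the sequential ratio and decreases the split-filter ratio. She should then enter her slope and process with the correction off.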